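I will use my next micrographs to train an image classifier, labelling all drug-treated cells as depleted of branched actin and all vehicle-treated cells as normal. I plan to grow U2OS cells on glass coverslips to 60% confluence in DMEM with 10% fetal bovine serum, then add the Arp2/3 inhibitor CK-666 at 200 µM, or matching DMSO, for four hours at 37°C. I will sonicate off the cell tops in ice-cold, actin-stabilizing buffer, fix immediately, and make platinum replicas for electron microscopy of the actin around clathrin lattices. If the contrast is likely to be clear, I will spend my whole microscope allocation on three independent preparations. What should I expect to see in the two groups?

Labelling every treated cell as depleted requires the drug to remove branches around clathrin lattices almost uniformly. CK-666 reversibly stabilizes inactive Arp2/3 and does not dismantle existing branches. Endocytic actin normally turns over in seconds to minutes, though, so four hours is ample for old networks to disappear, provided new branching really stops.

Reversibility makes me consider regrowth during unroofing. A warm, drug-free rinse could restart branching quickly, but ice-cold buffer slows assembly, sonication releases soluble components, and fixation follows immediately. I doubt that much would regrow. Sonication may strip some actin, but it should do so in both groups.

The harder question is how complete inhibition will be in this medium. With half-inhibition of purified complex at roughly 4 to 20 µM, simple binding at 200 µM leaves about 2 to 9% of activity. That is an optimistic estimate for cells in 10% serum. Albumin can bind hydrophobic compounds and lower their free concentration, while serum growth factors keep stimulating the pathways that activate Arp2/3. Clathrin sites concentrate those activators locally, and the collapse of networks elsewhere frees both actin monomers and Arp2/3. Long-lived lattices could therefore keep accumulating branches at a reduced rate, even in a cell that has lost its lamellipodia.

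The controls will vary as well, because many normal clathrin lattices have little adjacent branched actin at any moment. Replicas resolve individual branches, so a treated field with a surviving patch could look more branched than a vehicle field. A classifier trained on those labels risks learning cell shape, lattice changes or preparation artefacts instead.

I expect overlapping groups, with patchy branched actin in controls and appreciable, possibly reduced, networks persisting in many treated cells. I am moderately confident that the contrast will be too weak for treatment to serve as the label. Before committing the allocation, make one small paired preparation and score branches per lattice blind to treatment.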